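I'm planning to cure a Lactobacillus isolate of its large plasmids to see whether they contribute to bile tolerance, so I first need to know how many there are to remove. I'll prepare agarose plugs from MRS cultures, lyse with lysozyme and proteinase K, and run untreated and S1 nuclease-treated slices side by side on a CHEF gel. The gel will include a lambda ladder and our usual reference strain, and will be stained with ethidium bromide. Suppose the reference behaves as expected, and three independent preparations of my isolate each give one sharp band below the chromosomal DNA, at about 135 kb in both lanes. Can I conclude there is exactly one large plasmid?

Reading one band as one plasmid requires that every large plasmid enters the resolving part of the gel, that the band is plasmid DNA, and that it contains a single species. The reference argues against a general failure of the procedure, and three matching preparations make sporadic lysis problems unlikely. Random chromosomal breakage would give a smear.

The untreated lane is the informative one. A large circular plasmid normally stays in the well or migrates anomalously until S1 linearises it, so treatment should produce a new or shifted band. A sharp band at 135 kb in both lanes indicates DNA that was already linear. Circles broken during preparation could contribute, but S1 should then strengthen the band markedly. The absence of any new band argues against an additional circular plasmid of a different, resolvable size.

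A linear plasmid is plausible, as these occur in lactobacilli. However, an isolate carrying both a linear element and a circle of about 135 kb would give the same band positions: the linear element would appear in both lanes, and the opened circle would land on top of it. Two similarly sized linear plasmids would also merge. Either case needs a coincidence of size, but repeating the preparation cannot exclude it, and ethidium intensity is only a rough guide.

The band's identity is a further problem, and one that needs no such coincidence. A phage carried by the culture could produce linear genomes of uniform length, released from capsids by proteinase K and unaffected by S1. The isolate might then have no large plasmid, and losing the band during curing would mean something quite different.

One linear plasmid is the simplest reading, but the risk of misidentifying or miscounting the element is too real to conclude that there is exactly one. Long-read sequencing of total DNA should establish its identity and the replicon count before curing begins.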